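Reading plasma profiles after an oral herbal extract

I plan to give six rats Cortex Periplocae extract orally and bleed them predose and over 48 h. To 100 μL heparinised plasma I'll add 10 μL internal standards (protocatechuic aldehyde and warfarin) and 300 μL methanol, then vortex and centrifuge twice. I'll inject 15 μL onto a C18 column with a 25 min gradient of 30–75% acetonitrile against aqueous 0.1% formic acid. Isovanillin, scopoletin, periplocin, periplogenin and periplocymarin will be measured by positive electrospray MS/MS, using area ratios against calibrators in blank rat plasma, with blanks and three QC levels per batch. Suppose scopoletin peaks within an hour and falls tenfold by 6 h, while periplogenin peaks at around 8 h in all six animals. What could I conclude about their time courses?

The late periplogenin signal deserves attention first, because periplocin and periplocymarin are its glycosides and can shed sugars in the electrospray source, producing the same ion. This would distort the profile only if they eluted with periplogenin. Their sugar differences should allow separation on a 25 min C18 gradient, and since all three are assayed, their standards will show the retention times. Source fragments should therefore appear as separate peaks.

Scopoletin elutes early at 30% acetonitrile, where ion suppression or fragmentation of its glucuronide could matter. The glucuronide should run earlier still, however, and plasma calibrators account for most ordinary suppression. Creating a tenfold decline would require a very large change in response between bleeds from the same animal, which is unlikely. Nor would a modest shift in internal standard response readily produce an 8 h maximum in all six rats.

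The profiles can therefore be taken as real. Scopoletin appears rapidly and its free, unconjugated form declines quickly, with an apparent half-life of roughly 1.5 h if the fall is approximately exponential. Periplogenin exposure is consistently delayed, peaking near 8 h within the resolution of the sampling schedule. Gradual formation from its glycosides, plausibly involving gut bacteria, is a likely explanation, although these curves cannot distinguish it from slow absorption. Because the extract supplies precursors, the later periplogenin decline may reflect continuing formation as well as elimination, so its half-life should be reported as apparent.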